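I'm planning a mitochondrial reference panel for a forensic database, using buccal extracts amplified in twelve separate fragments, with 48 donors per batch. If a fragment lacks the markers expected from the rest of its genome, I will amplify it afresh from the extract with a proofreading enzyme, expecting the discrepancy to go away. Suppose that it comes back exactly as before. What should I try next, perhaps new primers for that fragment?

Polymerase error is the usual suspect, but it would hardly give the same pattern in two independent reactions, one of them with proofreading.

Notice that all your effort is going to the piece that disagrees, while the standard it is judged against has been made only once. When pieces are prepared separately, that standard can itself have the wrong source. A correct piece will then go on disagreeing however well you measure it.

Although the odd fragment is usually the intruder, its return should turn your attention to the other eleven. If they belong to another donor, new primers will give the same answer a third time, and you may end up entering a haplotype that nobody carries.

Your stubborn fragment may be the only one from the right person, so reproducing it hasn't validated the genome. Make sure that its repeat covers the full length and overlaps. Then amplify at least one majority fragment from the original extract, and read sites that distinguish the competing lineages. Check every fragment if DNA permits. If the majority changes, resequence the whole genome and search the batch for its donor. If both lineages persist in fresh products, look into contamination or nuclear copies.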